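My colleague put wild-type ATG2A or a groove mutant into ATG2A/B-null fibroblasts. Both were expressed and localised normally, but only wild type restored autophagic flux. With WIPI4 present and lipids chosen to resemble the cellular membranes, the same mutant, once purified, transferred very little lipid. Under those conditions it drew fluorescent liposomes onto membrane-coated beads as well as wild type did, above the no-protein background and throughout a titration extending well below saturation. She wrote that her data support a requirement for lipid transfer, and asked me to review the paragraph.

Her conclusion is sound. A failed rescue becomes ambiguous when the mutant's ability to tether membranes is impaired or has never been examined. Some ATG2A mutants described as transfer-deficient may have that additional fault, although the evidence is slight and comes from work in vitro. In such cases, ordinary expression and localisation controls leave open whether the protein can hold a second membrane.

Her bead measurements answer that question. She used the very mutant that went into the cells, and it captured liposomes normally under the conditions in which its transfer failed. The agreement held below saturation, so surplus protein was not covering for a weak tether. Capture also exceeded the background, so it was not simply membranes sticking together unaided.

The usual reading of a rescue experiment therefore applies. The protein is present, reaches its destination and joins membranes, but it moves little lipid and does not restore flux. I recommended keeping her statement that the data support a requirement for lipid transfer. It needs no tethering caveat or further experiment, and the paragraph can go into the manuscript.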